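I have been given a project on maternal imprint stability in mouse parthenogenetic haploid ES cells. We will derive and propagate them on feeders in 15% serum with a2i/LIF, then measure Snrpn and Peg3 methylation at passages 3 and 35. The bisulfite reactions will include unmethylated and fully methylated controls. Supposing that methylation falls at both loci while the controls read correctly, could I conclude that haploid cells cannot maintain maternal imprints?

The usual worry would be uneven bisulfite conversion between runs, but correct controls would answer that.

I am more concerned that the medium for getting cells out of the embryo is also their permanent home. When an early aid is continued indefinitely, any slow harm it does appears in every line, and can pass for a property of the cells.

Androgenetic haploid lines show this with their paternal imprints. In serum plus a2i they gradually lose methylation at the H19 and IG control regions, probably because of serum, yet they can retain it under a different schedule. I don't know whether maternal imprints respond similarly. Still, a decline would establish only instability in this medium, and I might wrongly blame haploidy.

I will test the schedule that works for androgenetic cells, in which a2i/LIF never changes and serum is temporary. I will plate in 15% serum with 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF, since androgenetic outgrowths begun serum-free fail to passage. After one or two passages I will divide each line, moving half into serum-free N2B27 with the same additives and feeders. If the medium is responsible, that half should retain more methylation at passage 35. I will sequence both loci in both halves before claiming anything about haploid cells in general.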